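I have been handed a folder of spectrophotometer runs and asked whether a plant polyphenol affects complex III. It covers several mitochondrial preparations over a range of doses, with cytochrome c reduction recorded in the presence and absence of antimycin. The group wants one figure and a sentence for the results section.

My activity value will be a difference, so I need to know which side of it moves. A polyphenol can carry electrons itself, lifting the antimycin rate and shrinking the difference without slowing the total. Having a blank for every dose does not protect me from that.

My figure will therefore show total, insensitive and subtracted rates in shared units, and I will compare each with its own preparation's vehicle. If only the total drops, I have support for inhibition. If only the background climbs, I will write that the sensitive rate fell because the insensitive rate rose, which does not establish inhibition.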